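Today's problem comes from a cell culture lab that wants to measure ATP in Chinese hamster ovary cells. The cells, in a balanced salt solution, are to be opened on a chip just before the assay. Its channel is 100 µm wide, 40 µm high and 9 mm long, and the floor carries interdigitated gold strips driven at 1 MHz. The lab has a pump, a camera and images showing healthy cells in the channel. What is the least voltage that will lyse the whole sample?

Many of you would halt the pump, pick a cell and turn the dial until it bursts. But that cell is free to move. In salty medium at this frequency, it experiences negative dielectrophoresis and slides to the middle of a strip, where the field is feeble. It may sit there unharmed until you cook it. A travelling cell gets carried through the intense field at one edge after another. So we measure on travelling cells, and our answer will be a curve of voltage against speed.

First, choose a speed of 1–2 mm/s. Mean speed is flow rate over width times height, so here 22 µL/hr gives about 1.5 mm/s. Divide length by speed and you get a six-second transit.

Next, establish steady flow for at least ten seconds with the generator off, and see that intact cells leave. Keep pumping, switch on your top voltage, and film the entrance and exit, preferably where the channel broadens. Give the slow cells along the walls several transits to clear.

Now compare the films. Success means that cells are still arriving, yet no moving cell or streak shows at the exit. Ignore any that were already stuck, and inspect the strips, because trapping also empties an outlet. Turn the generator off, and the cells should come back.

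Let the chip cool, drop about a volt, and go again until survivors get through. The previous setting is your threshold, once an effluent count confirms it. Then change speed and repeat, expecting faster cells to need more voltage. At some speed you may get no clearing at all. Always state speed and geometry beside the result.

Measure outlet temperature all the while, use short runs, and throw out any approaching 50 °C. That ceiling comes from red cells, and your assay may need a lower one. Indeed, this whole approach rests on limited experience with blood, so check for yourselves where resting hamster cells gather.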